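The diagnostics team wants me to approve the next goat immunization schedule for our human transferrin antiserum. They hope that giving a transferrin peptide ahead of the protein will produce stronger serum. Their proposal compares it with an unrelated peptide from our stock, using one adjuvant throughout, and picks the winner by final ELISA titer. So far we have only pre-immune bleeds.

Add goats primed with adjuvant alone, on the same dates and with the same transferrin injections afterward. That will be my condition for approval. Our stock peptide might reduce titers, perhaps threefold, and so flatter the candidate. Lack of homology or of an early immune response wouldn't reassure me. I have only thin mouse evidence for this, but the extra group tests it directly.

I'll compare log10 titers with Tukey intervals and credit the candidate only if it tops both groups. If only the stock peptide group shifts, downward, I'll call that suppression.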